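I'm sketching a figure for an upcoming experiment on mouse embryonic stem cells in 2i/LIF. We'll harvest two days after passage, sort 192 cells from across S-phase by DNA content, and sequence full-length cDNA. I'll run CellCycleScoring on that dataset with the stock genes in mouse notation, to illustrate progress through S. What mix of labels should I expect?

Consider where those labels get their meaning. They rest on genes picked in other cells, and one label is awarded purely by elimination. Wherever borrowed criteria fit badly, that kind of label absorbs the cases they miss.

Your genes were picked in human tumors, and G1 is what remains when neither score is positive. Your figure would therefore make a good sort look contaminated.

Expect G1 to be the largest class, quite possibly more than half. It's tempting to predict a quarter, as if each score were a coin toss around zero, but the control genes are only roughly matched for expression, and both scores can be negative in most cells. The underlying cause is probably the change of species or cell type. Your few S calls should lie below roughly 40% genome replication, and your few G2/M calls above roughly 70%, though the evidence is too thin for exact proportions.

Keep the cells called G1, and record DNA content for every well. To show progression by expression, derive markers in this line, as they travel poorly between systems. Sequence each cell's DNA alongside its RNA, with G1 controls, and select genes that vary with the fraction replicated between 10% and 90%. Draw your figure from their diffusion map, checking in independent data that Plk1 rises along the trajectory.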